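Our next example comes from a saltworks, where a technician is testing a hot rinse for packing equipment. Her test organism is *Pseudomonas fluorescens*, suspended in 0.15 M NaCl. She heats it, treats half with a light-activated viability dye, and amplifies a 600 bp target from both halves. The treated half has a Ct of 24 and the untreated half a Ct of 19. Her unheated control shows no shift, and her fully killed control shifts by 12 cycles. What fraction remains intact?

Before calculating, recall when this dye, propidium monoazide, needs special handling. With *Halobacterium* in roughly four molar brine, salt weakens the dye and the protein S-layer apparently hampers its entry. Even a completely dead sample can then shift by just five cycles. For that organism you would use 2 M NaCl with 15% sucrose, make spheroplasts with EDTA, and choose a long amplicon.

Our technician, however, has an ordinary bacterium in dilute saline. There is no concentrated brine or haloarchaeal envelope to overcome, and her killed control confirms that the dye works. She should keep her standard protocol. Adding EDTA could even harm the outer membranes of her live cells.

So we do the usual arithmetic. Subtract 19 from 24 to get five cycles, and subtract the live control's shift, which is zero. Assuming efficient amplification, two to the power of minus five gives about 3% intact. That is far above her background, so she can report it, remembering that an intact membrane does not guarantee growth.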